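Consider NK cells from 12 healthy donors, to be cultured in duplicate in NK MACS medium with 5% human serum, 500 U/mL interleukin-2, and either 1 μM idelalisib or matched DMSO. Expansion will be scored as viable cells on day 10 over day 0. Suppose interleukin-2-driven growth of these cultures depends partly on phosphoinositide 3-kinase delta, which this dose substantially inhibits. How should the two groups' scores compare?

If this experiment gave a misleading answer despite healthy DMSO cultures and consistent duplicates, the fault would probably lie in something that happened only in the drug wells.

One candidate is fading exposure. Serum binds idelalisib, and feeding with drug-free medium would dilute it, allowing growth to recover without any sign in the controls. To erase the difference, however, inhibition would have to be lost for most of the culture. Binding in 5% serum is much weaker than in whole plasma, and the dose is taken to inhibit the enzyme substantially. Including the drug in each feed makes this failure unlikely.

Another candidate is cell death being mistaken for slower division, since a viable count combines the two. Broad toxicity is unlikely at 1 μM, where idelalisib is fairly selective for the delta isoform, although some loss of survival signalling is plausible. Either would lower the score, so neither reverses the comparison. The distinction matters only for a claim specifically about proliferation, which would need dye dilution and a death marker.

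The idelalisib cultures should therefore have lower day 10 to day 0 ratios than their matched DMSO cultures in most or all donors. They will probably still expand, because the dependence is partial and interleukin-2 also signals through STAT5 and MAP kinase. The size of the gap cannot be fixed from these facts, but a within-donor comparison should show it, and it is properly described as reduced net expansion.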